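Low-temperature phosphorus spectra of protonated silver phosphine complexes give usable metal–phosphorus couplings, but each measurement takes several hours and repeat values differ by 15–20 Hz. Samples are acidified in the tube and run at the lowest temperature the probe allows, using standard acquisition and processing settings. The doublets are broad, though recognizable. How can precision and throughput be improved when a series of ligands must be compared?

Exchange broadening is the likeliest limit, so optimize the sample first.

1. Compare linewidths at 10 °C intervals. The coldest setting may add viscosity broadening or precipitation, so warming can sharpen the doublet. Find each complex's decomposition limit, which may be near −50 °C. If lines narrow at lower field, shielding anisotropy contributes.
2. Add measured acid cold in dichloromethane-d₂, excluding excess phosphine, which promotes exchange. For amine-bearing silver chloride complexes, try one equivalent of HCl. Triflic acid can strip silver as AgCl, whereas chloride apparently retains it as P–AgCl₂⁻. This changes the coupling and may depend on ligand, so use one acid throughout and check each complex.
3. Measure T1, then use 90° pulses, a repetition time near 1.3 T1 and proton decoupling, which collapses any lookalike P–H doublet.
4. Zero-fill and fit the silver-107 and silver-109 doublets together, fixing their coupling ratio at 1.15. Unresolved overlap makes peak picking erratic.

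Run the series in one session at one calibrated temperature, with one independent duplicate. If exchange persists, try solid-state CP/MAS on isolated salts, comparing those values only with each other.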